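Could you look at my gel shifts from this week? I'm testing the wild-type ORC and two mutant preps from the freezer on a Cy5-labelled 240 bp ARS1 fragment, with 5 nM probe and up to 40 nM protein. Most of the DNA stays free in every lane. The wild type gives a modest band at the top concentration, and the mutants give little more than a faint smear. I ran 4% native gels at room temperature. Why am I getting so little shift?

My first suspect is ATP, which you don't mention and which yeast ORC needs to bind origins specifically. I can't see the gels, but with working protein, 40 nM should shift most of that probe. Include 1 mM fresh ATP or ATPγS and 5 to 10 mM magnesium acetate, keep salt near 100 mM, and incubate for 15 minutes. If you use competitor, omit it once, since too much soaks up ORC.

Next, the complexes may be falling apart in the gel, which would explain the smears. Pre-run and run at 4 °C in 0.5× Tris-borate without EDTA, with about 5 mM magnesium in both gel and buffer. If signal sticks in the wells, try 0.8% agarose.

The third possibility is that little of the frozen protein is active. Thaw an unused aliquot, spin it, and check Orc1 integrity and concentration against BSA standards on a gel.

To separate these, titrate wild type from 5 to 160 nM, with and without ATP, on a cold gel. If it still shifts poorly, try a pulldown on origin beads. Good binding there implicates the gel, while poor binding calls for a fresh prep.

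Hold off interpreting the mutants until wild type saturates and an ACS mutant probe confirms specificity, as they may really bind more weakly. For example, Orc1 Walker A mutants and, at higher salt and competitor, Orc4 R267A can shift poorly even with ATP.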